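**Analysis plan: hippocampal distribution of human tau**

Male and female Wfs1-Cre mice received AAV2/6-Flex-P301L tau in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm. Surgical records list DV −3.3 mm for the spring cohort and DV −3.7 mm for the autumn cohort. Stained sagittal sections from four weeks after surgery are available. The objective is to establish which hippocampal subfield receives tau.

Dorsal and ventral placements will be analyzed separately, because depth changes tau's destination despite the shared Cre driver. Pooling would blur two different patterns.

An assessor blind to hippocampal labeling will classify each injection by its center and ventral extent. For each mouse, we will subtract dentate from CA1 tau-positive soma density. We predict positive values at DV −3.3, reflecting CA1-selective spread, and tentatively negative values at DV −3.7, reflecting dentate spread with weaker CA1 labeling. Because prior evidence is slight, we will test the direction without assuming a ratio.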